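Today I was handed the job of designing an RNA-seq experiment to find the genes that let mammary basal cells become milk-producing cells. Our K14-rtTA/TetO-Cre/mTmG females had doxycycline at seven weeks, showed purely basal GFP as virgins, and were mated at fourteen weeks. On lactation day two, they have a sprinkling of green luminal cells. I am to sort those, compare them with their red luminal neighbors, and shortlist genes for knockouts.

My shortlist is only useful if those cells had basal ancestors, and they probably did not. This driver can fire in luminal cells during pregnancy without doxycycline. Our virgins were examined too early to reveal that, and transient Cre would leave GFP behind with no lasting K14 stain.

So before booking the sorter, I need triple-transgenic females that have never had doxycycline, collected on day two of their first lactation. The evidence for leak is thin, so I need our own rate.

For each mouse, I will record luminal clones per epithelial area, clone sizes and the green luminal fraction, then take the induced mean minus the never-induced mean. I will also check for green basal neighbors, whose absence would favor leak.

If there is no excess, I have no evidence of a converted population to sequence. If there is one, it could still come from luminal cells marked during the pulse. I would then label nearly all luminal cells and look for dilution through pregnancy. The sequencing waits.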